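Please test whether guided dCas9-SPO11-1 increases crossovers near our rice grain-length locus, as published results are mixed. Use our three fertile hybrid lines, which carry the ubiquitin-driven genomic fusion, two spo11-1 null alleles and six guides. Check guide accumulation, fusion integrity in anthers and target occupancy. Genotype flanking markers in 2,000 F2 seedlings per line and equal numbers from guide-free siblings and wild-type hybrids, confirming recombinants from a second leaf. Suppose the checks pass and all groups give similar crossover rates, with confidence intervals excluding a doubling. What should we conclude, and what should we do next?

I would trust this as a bounded negative result. Each set of 2,000 seedlings represents 4,000 gametes, the intervals exclude a doubling, and second leaves guard against false recombinants. Three lines make an unlucky insertion improbable. An inactive fusion is also hard to argue, because spo11-1 null rice should be essentially sterile and these plants are fertile. The same background removes competition from native SPO11-1.

For targeting to yield crossovers, though, the bound fusion must assemble with its partners, cut at that site, and have the break repaired as an exchange with the homologue. Fertility tells me that it cuts somewhere. Occupancy tells me that it reaches the target, possibly mostly in somatic anther cells given the ubiquitin promoter. Neither shows that it cuts there during meiosis. Guide-bound molecules might lack partners or access to the chromosome axis while untethered ones restore fertility.

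Alternatively, extra breaks may form and be repaired from the sister chromatid or as noncrossovers. Only a small minority of plant meiotic breaks become crossovers, and flanking markers would miss the rest. I cannot confidently favour either explanation, and they call for different remedies. More seedlings would narrow the interval without separating them.

I would conclude that these guides do not double crossovers across this interval, leaving open both a smaller effect and successful break targeting. Next I would measure local break activity in the existing plants by DMC1 ChIP-qPCR on early prophase anthers, comparing guided lines with guide-free siblings and using a native hotspot to show that the assay can detect a signal. Increased signal at the target would direct our effort towards repair outcome. No increase, with the hotspot clearly detected, would direct it towards recruitment or different target sites.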